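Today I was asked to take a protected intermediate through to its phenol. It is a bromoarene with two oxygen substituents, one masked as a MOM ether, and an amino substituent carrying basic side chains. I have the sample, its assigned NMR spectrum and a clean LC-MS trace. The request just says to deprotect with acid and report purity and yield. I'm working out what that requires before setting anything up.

My first question is where bromine will sit relative to the donors once the phenol is free. If it is meta to hydroxyl and para to methoxy, methanolic HCl may serve. If it is para to hydroxyl and ortho to the amine, HCl could give me debrominated material plus an aryl chloride that I might struggle to separate. Success with a related isomer wouldn't reassure me.

As I understand it, acid protonates the carbon holding bromine, and halide pulls the bromine away. With chloride around, I'd be making a chlorinating mixture. With bromide, I'd be making Br₂, which can regenerate what I want. The counterion therefore matters before any tuning of time or temperature, and for the vulnerable arrangement I'll use HBr.

I need to make sure my sample isn't a hydrochloride, since that would bring chloride back in. I'll also leave out electron-rich scavengers, because any bromine they catch is lost for good. The mechanism is only a proposal and the method has little substrate coverage, so a small portion goes first.

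I'll dissolve it in dry methanol at around 0.1 M and bring it to −60 °C. Then I'll drip in acetyl bromide, 0.30 mL per mmol, going slowly because making HBr gives off heat. That is about 4 equivalents, which should cover up to three basic nitrogens. It gets 30 minutes cold and some 12 hours at room temperature. Once I've seen full conversion, I'll strip the solvent under vacuum and keep the hydrobromide, with no aqueous workup.

I can't rely on proton NMR, where the chloro compound would show the same aromatic splitting. In the crude LC-MS, I want the product's 1:1 bromine pair, no 3:1 pair 44 below its ⁷⁹Br ion, and no halogen-free ion 78 below.

Finally, I'll request elemental or halide analysis. Even the aniline nitrogen may hold an HBr, so I won't report a yield until I know which salt I've weighed.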